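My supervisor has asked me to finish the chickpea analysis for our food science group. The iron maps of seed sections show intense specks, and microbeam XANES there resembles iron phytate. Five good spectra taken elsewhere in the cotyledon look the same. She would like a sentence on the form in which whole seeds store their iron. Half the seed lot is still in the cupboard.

Those five spectra tempt me, but they may be good precisely because those places had extra iron. I could be comparing rich tissue with fairly rich tissue, while most of the iron lies thinly spread and differently bound. More such points would repeat the bias.

I need bulk XANES on seeds from that lot, fitted with the references and energy scale used for the specks. If specks and bulk match, phytate-like binding stands. Otherwise, I check preparation and let the bulk decide. Until then, my sentence covers only the measured spots.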